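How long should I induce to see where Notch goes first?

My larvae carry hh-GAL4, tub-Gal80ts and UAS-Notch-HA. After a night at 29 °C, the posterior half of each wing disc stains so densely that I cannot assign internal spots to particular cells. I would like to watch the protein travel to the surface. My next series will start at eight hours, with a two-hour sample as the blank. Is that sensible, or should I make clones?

Overnight staining piles up protein of many ages in adjoining cells, but expression begins much earlier. Two hours at 29 °C can already give detectable Notch in isolated posterior cells. Your intended blank may therefore be your best starting point, with no clones needed.

Raise larvae at 18 °C, warm them for two hours, and fix some immediately. Search the posterior compartment at high magnification through the whole cell height, judging background from the anterior. Expect occasional cells with puncta around the nucleus. These resemble endosomes, but at this stage they should be endoplasmic reticulum, which you can confirm with Calnexin. Shorten the pulse if labelled cells merge, or extend it if you find none.

Return the remaining larvae to 18 °C. Look for Golgi signal after one hour (Golgin84), apical membrane after two, and endosomes (Rab5, Rab7) and nuclear signal from an intracellular tag after four. These timings rest on limited qualitative observations, so check the order with markers. Starting at eight hours would miss the first passage through these compartments.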